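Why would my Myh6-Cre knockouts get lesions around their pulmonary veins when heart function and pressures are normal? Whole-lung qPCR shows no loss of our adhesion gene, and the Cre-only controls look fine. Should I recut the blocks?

The likeliest explanation is deletion in the cardiomyocytes that surround the pulmonary veins. In mice, these myocardial sleeves extend from the left atrium well into the lung, and they express Myh6. Losing an adhesion protein could pull them apart and cause local injury while ventricular function and pressures stay normal. They are such a small fraction of the lung that your qPCR would miss even complete deletion.

Yes, recut, but ask for serial sections through the hilum and existing lesions, with spare unstained slides. Use three or four knockouts with matched floxed and Cre-only controls. Start with H&E, trichrome and cardiac troponin T, then co-stain troponin with your protein and add CD31 to outline the endothelium. Smooth muscle actin alone won't identify the sleeve reliably. Damage centred on troponin-positive cells that lack your protein, with sleeveless veins spared, would be strong evidence. Examine the lesion edges, since the centre may have no myocytes left.

If the antibody is poor, use an in situ probe confined to the floxed region, or microdissect the sleeves for PCR of the recombined allele. Include left atrium as a positive control for deletion, and inspect it for similar damage. Younger knockouts will show whether junctions fail before inflammation and fibrosis appear.

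If the sleeves are intact and retain the protein, consider intermittent congestion from atrial arrhythmia or diastolic dysfunction, which measurements under anaesthesia can miss. A Perls stain for haemosiderin-laden macrophages, left atrial size and a conscious ECG would help there. If the lesions are mainly lymphoid cuffs that also involve arteries and airways, check for infection and whether cases cluster by cage. A Cre reporter cross is the fallback for finding unexpected recombination in other lung cells.

For the next harvest, inflation-fix the lungs at about 20 to 25 cm of water and embed them with the left atrium attached, because routine trimming often discards the best stretch of sleeve.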